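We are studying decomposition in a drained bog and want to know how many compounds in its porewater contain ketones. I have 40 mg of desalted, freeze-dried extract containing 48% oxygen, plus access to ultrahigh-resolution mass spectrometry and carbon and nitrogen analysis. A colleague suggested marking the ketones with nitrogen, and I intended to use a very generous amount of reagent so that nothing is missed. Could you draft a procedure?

Use reductive amination, and make finding the dose your first task. Excess reagent can suppress labeling: five times the optimum may halve the nitrogen-containing signal, making your peat look poor in ketones. The cause is unknown, and the evidence comes from one river material, so your extract needs its own dose series.

1. Calculate oxygen as milligrams times mass fraction divided by 16. Each 2 mg portion contains 0.06 mmol.
2. Dissolve each portion in 1 mL of anhydrous methanol under argon. Add 10 equivalents of ammonium acetate (46 mg), followed 30 minutes later by 2 equivalents of sodium cyanoborohydride (7.5 mg). Omit molecular sieves, which reduce recovery.
3. Also prepare 2/0.4 and 50/10 equivalents and replicate reagent-free controls.
4. Stir for 48 hours at room temperature. Reaction will be incomplete. Allowing 168 hours improves conversion, but loses more carbon and reveals only modestly more ketone-bearing ions.
5. Evaporate, then redissolve at pH 2 in a fume hood, because hydrogen cyanide can evolve. Perform solid-phase extraction and acquire negative-mode spectra.
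6. Select the dose giving both the greatest nitrogen-containing share of intensity and the most extracted nitrogen. Confirm that nearly all new formulas contain nitrogen.
7. Search for gains of 1.0316 Da per ketone, up to three ketones. Ordinary reagent suffices unless you want NMR confirmation of primary amines, which requires nitrogen-15 and changes the gain to 2.0287 Da.
8. Accept products whose product-to-precursor intensity ratio exceeds the control ratio times a threshold. Start around 1.5 and raise it until detections between controls are below 1% of those between treated samples and controls.

Present the abundance as an approximate lower bound, since remaining precursor peaks can mix unreacted ketones with ketone-free isomers. Aldehydes react too, so attribute the result to ketones only if aldehydes are scarce.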